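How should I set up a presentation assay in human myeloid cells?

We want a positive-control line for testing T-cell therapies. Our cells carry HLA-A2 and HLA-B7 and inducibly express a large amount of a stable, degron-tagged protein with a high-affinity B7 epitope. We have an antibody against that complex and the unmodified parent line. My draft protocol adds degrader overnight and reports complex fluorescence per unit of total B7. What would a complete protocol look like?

Take total B7 out of the denominator, and judge specificity with A2 and antigen-free cells. Class I molecules depend on peptide to leave the endoplasmic reticulum and remain stable. When peptides are limiting, rapid destruction of an abundant antigen can increase the amount of B7 on the surface. If the complex rose sixfold and B7 rose by half, for example, your ratio would show only fourfold.

1. Prepare the tagged line, the parent and a line expressing untagged antigen. Give each degrader or vehicle. Untagged antigen should change in neither abundance nor presentation.
2. Sample at 0.5, 1, 2, 4, 8 and 24 hours. Presentation can peak around two hours and decline as the store empties, so overnight treatment may miss most of it.
3. Measure antigen, complex, total B7 and total A2. Use allotype-specific antibodies, and confirm that A2 does not bind the epitope.
4. Subtract the fluorescence of stained parental cells from each complex reading.
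5. Calculate the degrader-dependent percentage from those corrected values as 100 × (1 − vehicle/treated). Report both allotype totals separately.
6. Interpret the totals together. An increase restricted to B7 in cells with degradable antigen supports added peptide supply. An increase in the parent indicates a drug effect independent of antigen. Increases in both allotypes only in expressing cells suggest other epitopes or consequences of removing the protein.
7. To isolate stored antigen, withdraw the inducer, verify that the transcript has dropped, and then add degrader. Compare this with cells in which induction and degradation begin together.

Do not make higher B7 a pass criterion either. Totals may remain level with scarce antigen, weak binding or an already saturating peptide supply. The increase in total is documented only in one mouse macrophage line, with peptide limitation inferred, so establish its presence and size in your human cells.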